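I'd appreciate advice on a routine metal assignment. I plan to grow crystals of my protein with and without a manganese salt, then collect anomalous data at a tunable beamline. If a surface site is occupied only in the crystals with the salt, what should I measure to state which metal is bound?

Measure fluorescence first, exciting at about 12 keV. Sites like this can give a stronger anomalous signal at zinc's edge and may contain zinc you didn't add, so finding manganese is only part of the answer. Using one crystal, collect immediately below and above the manganese edge, and do likewise for zinc or any other metal in the spectrum. Compare the site's peaks on a shared scale, with phases and resolution fixed. A lone zinc-edge peak could be manganese, whereas a jump identifies the element. State every metal whose edge gives a jump at the site.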